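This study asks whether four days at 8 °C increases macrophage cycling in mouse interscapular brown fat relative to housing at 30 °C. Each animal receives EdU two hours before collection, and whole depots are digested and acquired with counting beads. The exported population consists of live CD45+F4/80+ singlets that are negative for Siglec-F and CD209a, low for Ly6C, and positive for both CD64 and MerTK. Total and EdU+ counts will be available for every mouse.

EdU labelling can be wrongly credited to macrophages when F4/80 alone defines them. In cold brown fat, such a gate admits an expanding population of monocyte-derived dendritic cells, which may supply much of the signal. The population exported here requires both CD64 and MerTK and excludes CD209a+ cells, so that source of error has been removed. The standard comparison will therefore be used.

The primary outcome will be the EdU+ percentage of this population in each mouse, with the threshold set on tissue from an animal given no EdU. The secondary outcome will be the bead-corrected macrophage count per depot. Gates will be fixed before housing assignments are revealed. We will report differences between cold and warm groups with 95% confidence intervals, allowing for shared cages.

A higher labelled fraction in the cold will be reported as increased macrophage proliferation. If there is no clear difference, the interval will show how large an increase remains plausible. Either conclusion will apply to day four, and neither will exclude recruitment as a source of additional cells.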